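An intron cut out of an RNA may stay attached to chromatin. This is probably why faster splicing can leave no slope in a treated-to-control profile along that intron: excised and growing RNAs contribute opposing gradients. In general, adding together components that behave differently can make a large change look negligible.

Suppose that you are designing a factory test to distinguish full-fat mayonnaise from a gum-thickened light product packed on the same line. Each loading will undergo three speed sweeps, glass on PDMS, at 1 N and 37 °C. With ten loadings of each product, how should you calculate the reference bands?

A band built from every sweep would merge material of different ages under shear.

| RNA profile | Friction test |
|---|---|
| Growing RNA carries the signal | Sweep 1 separates the products |
| Excised introns probably mask it | Later sweeps dilute it |
| Splicing seems unchanged | Products seem interchangeable |

Friction can fall further in the light product, bringing it close to full-fat by sweep 2. Pooled bands would lie closer together and might pass the wrong product.

Unlike the RNAs, sweeps are recorded separately, so you need no model to untangle them. Calculate each product's mean and standard deviation over its ten loadings, separately for every speed and sweep number. Keep sweep 1, which should discriminate best, even if routine practice calls it running-in. Give future samples the same timing, and judge each sweep only against its own band.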